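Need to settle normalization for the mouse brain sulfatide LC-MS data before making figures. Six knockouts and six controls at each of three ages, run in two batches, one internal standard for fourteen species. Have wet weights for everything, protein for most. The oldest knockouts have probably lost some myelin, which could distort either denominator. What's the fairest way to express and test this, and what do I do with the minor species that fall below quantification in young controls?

Use internal-standard-corrected signal per mg wet weight as the primary measure, since you have it for every animal, and show protein normalization as a sensitivity check. With one standard for fourteen species, call the values relative or semiquantitative: comparing genotypes within a species is sound, but response factors differ between species.

Neither denominator corrects for myelin loss, so plot protein per wet weight by group and show an independent myelin measure, such as MBP, alongside. Sulfatide relative to that marker is a useful secondary analysis, but as the main measure it could divide away your phenotype.

Fit log abundance against genotype, age, their interaction and batch. Report knockout/control ratios with 95% confidence intervals at each age, apply Benjamini-Hochberg correction across those comparisons, and plot individual mice. First check that each age has both genotypes in the same batch or batches. If not, rerun a balanced subset, because modeling can't separate confounded effects.

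For minor species, avoid substituting zero or half the limit. Where only some values are low, use left-censored regression with each batch's quantification limit. Where more than about half a group is below it, report the number quantifiable out of six, use Fisher's exact test if needed, and omit the fold change. Draw those samples as open symbols at the limit.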